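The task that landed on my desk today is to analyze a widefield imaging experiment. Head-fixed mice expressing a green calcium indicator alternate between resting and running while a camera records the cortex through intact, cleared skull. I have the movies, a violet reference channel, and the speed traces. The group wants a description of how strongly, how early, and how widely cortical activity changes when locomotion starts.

The standard approach is to subtract the 405 nm reference and trust anything fast, but blood can produce fast signals that the reference misses. Less blood in the light path means a brighter image. Through cleared skull, plain GFP can show a quick rise and slow decline at running onset, possibly because overlying vessels first constrict. Hemodynamic signals can reach a few percent, comparable to calcium responses. Absorption and penetration vary with wavelength, so even a flat reference would prove little.

My plan depends most on the second step.

1. Where possible, I will replace the dorsal skull with glass. That should largely remove the fast artifact, although the slow one will remain.

2. I will image GFP-only mice matched in preparation, expression pattern, optics, and behavior, repeating any drug treatment in them.

3. I will give both groups identical processing, including correction, and calculate ΔF/F = (F − F0)/F0, where F0 is baseline fluorescence. Then I will compare onset-aligned traces by region at similar speeds.

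4. I will check that corrected GFP traces are flat in early and late windows. Any residual estimates the remaining artifact. A correction tuned on GFP data must be tested on held-out mice.

5. I will estimate indicator minus GFP, bootstrapping mice and then onsets. Brightness and background differ, so I will treat this as approximate and claim only responses clearly exceeding the control.

6. I will favor contrasts between cell types or conditions with matched movement, and confirm key results with two-photon imaging of somata or electrophysiology.

Running does activate cortex, so some of any rise may well be real. The warning also rests on one laboratory's controls, and I can use any correction that flattens our own GFP traces. Until I have them, I will describe the fluorescence changes and state that their neural contribution is undetermined.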